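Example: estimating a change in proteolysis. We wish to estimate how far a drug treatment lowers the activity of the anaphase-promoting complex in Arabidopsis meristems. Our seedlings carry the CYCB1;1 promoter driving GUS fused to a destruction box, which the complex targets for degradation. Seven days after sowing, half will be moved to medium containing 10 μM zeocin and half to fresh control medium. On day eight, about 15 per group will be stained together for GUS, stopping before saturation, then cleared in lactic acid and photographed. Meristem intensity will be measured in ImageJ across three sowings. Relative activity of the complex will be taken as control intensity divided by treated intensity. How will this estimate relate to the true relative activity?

At steady state, the amount of reporter is roughly its synthesis rate divided by its degradation rate. The intensity ratio therefore measures relative degradation only if synthesis is the same in both groups.

Could the treatment change synthesis? Here it will. Zeocin causes DNA double-strand breaks, and the CYCB1;1 promoter is strongly induced by such damage through ATM and SOG1. Damage also holds cells in G2, when the reporter is normally made and not yet destroyed. A day of treatment is ample for both effects. If synthesis rose fivefold, for illustration, we would calculate 20% activity even with degradation unchanged. Staining together and avoiding saturation cannot separate these causes.

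We would need to measure synthesis, using GUS transcript levels or the same promoter driving a reporter with a mutated destruction box, and preferably follow degradation directly by live imaging of a fluorescent substrate.

The estimate will be lower than the true relative activity, probably substantially, and could suggest strong inhibition even if the complex works normally.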